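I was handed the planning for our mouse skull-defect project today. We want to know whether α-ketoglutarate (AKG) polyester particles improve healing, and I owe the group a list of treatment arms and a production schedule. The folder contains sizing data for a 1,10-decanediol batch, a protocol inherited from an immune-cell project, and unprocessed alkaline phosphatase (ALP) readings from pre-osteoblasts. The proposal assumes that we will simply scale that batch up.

I need to settle the diol before I allocate any mice. Pre-osteoblasts take these particles up and get as much diol as AKG. Decanediol offers slow hydrolysis, but its particles can block differentiation and worsen macrophage inflammation, so we could end up working against healing. I'll switch to better-tolerated 1,8-octanediol, whose particles favor differentiation.

Could a low dose excuse the old batch? Dividing µg/mL by 284 gives its maximum diol concentration in mM, but only for the medium. Exposure inside cells may be higher, so I can't rely on that.

First I'll schedule the melt, with equal masses of AKG and octanediol stirred under vacuum at 120 °C for 36 hours, catalyst-free. That should give 11–12 kDa. A second melt will also contain 6 kDa polyethylene glycol (PEG), matching the AKG mass, since the more hydrophilic polymer is more osteogenic. I want roughly 13% by weight from the 3.65 ppm proton NMR peak, as excess PEG would make it dissolve in water.

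Next I'll precipitate the plain material from dichloromethane into methanol, and the copolymer from methanol into water. Each emulsion takes 50 mg of polymer in 1 mL of dichloromethane and 10 mL of 2% polyvinyl alcohol. Two minutes with the probe sonicator should give more potent particles, about a tenth the size of homogenized ones.

After solvent removal and washing, I'll titrate in 24-well plates near 20–30 µg per well, or 60 µg for micron particles. A batch advances only if ALP and mineralization top untreated, diol-only and size-matched PLGA wells. The evidence is narrow, so I'll also measure AKG release and check macrophages with and without lipopolysaccharide, without expecting an anti-inflammatory effect.

Only then can I fix the arms. A benefit from particles alone is unproven in mice, so I'll propose vehicle, particles, BMP2, and BMP2 plus particles.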